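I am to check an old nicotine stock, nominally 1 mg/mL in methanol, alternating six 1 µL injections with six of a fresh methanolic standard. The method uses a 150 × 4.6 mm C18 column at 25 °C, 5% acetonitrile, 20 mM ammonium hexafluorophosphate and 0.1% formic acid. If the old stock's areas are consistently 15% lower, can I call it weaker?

Detector drift comes to mind first, but alternating the injections exposes both solutions to it equally.

I also notice a strong sample solvent going into a separation governed by a counterion. When the counterion is in short supply, even a tiny plug can make peak shapes erratic, for reasons not yet understood. At 5 mM salt, this very injection could do that, and I would question the integration.

This method uses 20 mM, however, where nicotine tolerates 1 µL of methanol and gives a well-formed peak. I can read the areas in the ordinary way. Given that result, I would report the old stock as about 15% weaker than the standard and replace it.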